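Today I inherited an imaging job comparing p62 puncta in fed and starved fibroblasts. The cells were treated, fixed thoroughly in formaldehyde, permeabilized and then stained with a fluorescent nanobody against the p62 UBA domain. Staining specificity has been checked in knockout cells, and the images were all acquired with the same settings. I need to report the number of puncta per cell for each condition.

Dismissing these counts as an artifact of nanobody-driven disassembly would throw away usable data. A UBA nanobody can break up p62 oligomers despite an intact PB1 domain, which matters when it is expressed in living cells or mixed with unfixed protein. It can also restrict a degrader to densely clustered cargo. Here, though, the cells were fixed before they met the nanobody, so the puncta were already crosslinked in place. I will apply one threshold across conditions, count puncta per cell and compare biological replicates as usual.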